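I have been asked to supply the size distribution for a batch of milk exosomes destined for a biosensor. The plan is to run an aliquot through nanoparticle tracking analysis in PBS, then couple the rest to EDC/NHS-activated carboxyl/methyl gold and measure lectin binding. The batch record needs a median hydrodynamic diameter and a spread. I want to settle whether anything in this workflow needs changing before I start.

A hasty verdict would blame the gold for a size it cannot affect. In liquid AFM, some exosomes give roughly half the volume-based diameter on that monolayer that they give on poly-L-lysine/glutaraldehyde mica, so I would start with the mica for AFM sizing. But my diameters come from particles diffusing freely, before any coupling. I will dilute the aliquot in filtered PBS, check a buffer blank, and record replicate videos with the correct temperature and viscosity. I will report that distribution and leave the sensor surface as it is.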